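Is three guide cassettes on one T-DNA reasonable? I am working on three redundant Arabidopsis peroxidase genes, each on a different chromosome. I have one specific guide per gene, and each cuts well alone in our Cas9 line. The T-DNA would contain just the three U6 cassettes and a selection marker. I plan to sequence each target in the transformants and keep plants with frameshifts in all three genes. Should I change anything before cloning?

Your design is fine. Cassette number becomes a worry in homology-directed knock-ins, when one guide already works efficiently and more are aimed at the same site. There the extras may fail to increase cutting and can reduce precise insertions, even though junction PCR stays positive. Reports on that effect are mixed, so anyone inserting a donor should check against a one-cassette construct.

You have no donor, and each guide has its own gene to cut. The frameshifts you want come from ordinary end joining, and dropping a cassette would simply leave one gene intact.

Build the three-cassette construct, select transformants, and amplify and sequence all three targets. Take forward the plants with the strongest editing across the set. First-generation plants are often mosaic, so genotype their offspring, preferably ones that have lost the guide T-DNA, to confirm that the mutations are inherited. Keep at least two independent lines with frameshifts in both copies of every gene for phenotyping.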